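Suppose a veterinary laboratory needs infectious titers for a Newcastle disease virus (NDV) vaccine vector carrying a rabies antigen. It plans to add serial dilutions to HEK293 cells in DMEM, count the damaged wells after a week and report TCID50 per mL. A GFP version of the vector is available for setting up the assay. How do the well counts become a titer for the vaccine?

A well counts as positive only if the virus infects it and leaves recognizable damage. Spearman–Kärber turns those counts into a titer:

log10 TCID50/mL = x + d(S − 0.5) − log10 v

Here x is the negative log10 of the last fully positive dilution, d is the log10 dilution step, S sums the positive fractions from that dilution onward, and v is the inoculum in mL.

Poorer infection and overlooked damage both remove positive wells and lower the result. Both can depend on the construct as well as the culture, so success with GFP cannot validate the vaccine's assay. Indeed, spike-expressing LaSota NDV reads lower on HEK293 in DMEM than on Vero in serum-free VP-SFM, while NDV-GFP reads similarly on both. For a rabies insert, assume neither a gap nor agreement.

Any assay must therefore be judged with the vaccine itself, and the default is the setup known to read both of those vectors well. Titrate the rabies construct on adherent Vero in VP-SFM with 1 µg/mL trypsin, score on days 4 and 7, and put those counts into the formula.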